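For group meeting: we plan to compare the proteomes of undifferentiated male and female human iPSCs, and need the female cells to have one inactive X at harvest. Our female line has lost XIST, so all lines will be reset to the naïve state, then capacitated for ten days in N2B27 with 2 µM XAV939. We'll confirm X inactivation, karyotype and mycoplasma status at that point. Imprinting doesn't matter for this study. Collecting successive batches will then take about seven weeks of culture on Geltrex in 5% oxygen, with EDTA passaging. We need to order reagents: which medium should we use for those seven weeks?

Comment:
Our X inactivation check comes at the end of capacitation, but the last cells reach the mass spectrometer after seven more weeks and perhaps ten passages. Primed female cells can lose XIST over that span and begin re-expressing genes from the silent X, and our line has already lost it once. The resulting extra protein would look just like a sex difference, so we need to consider what each medium does to that chromosome.

The habitual order would be mTeSR1 or a close relative. However, mTeSR1 contains about 1 mM lithium chloride, and lithium inhibits GSK3. We would be moving cells out of XAV939, which suppresses Wnt signalling, into weeks of pressure in the opposite direction. GSK3 inhibition is a plausible driver of XIST loss, and once erosion starts, ordinary primed culture does not reverse it. Our 5% oxygen may help, but we cannot count on it to offset an ingredient supplied at every feed.

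Essential 8 contains no lithium, and its FGF2 and TGF beta should support capacitated cells on Geltrex with EDTA passaging. We could instead stay in N2B27 with XAV939, but that is a transition medium, and seven further weeks without those growth factors would invite differentiation. That would spoil the comparison by another route.

We should also think about what ends up in the lysate. Geltrex proteins will come along, but similarly for both sexes, and Essential 8 has no albumin to crowd the spectra. Changes inherited from the reset are already covered, because every line goes through it, karyotypes will be checked, and imprinting is irrelevant here.

Let's order Essential 8 for all lines, male and female, for the whole seven weeks. We are reasonably sure it is the safer choice, though erosion remains possible in any medium. Our one addition will be RNA FISH for XIST and a normally silenced X-linked gene on a sister well at each female harvest, so we know the state of the cells actually analysed.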